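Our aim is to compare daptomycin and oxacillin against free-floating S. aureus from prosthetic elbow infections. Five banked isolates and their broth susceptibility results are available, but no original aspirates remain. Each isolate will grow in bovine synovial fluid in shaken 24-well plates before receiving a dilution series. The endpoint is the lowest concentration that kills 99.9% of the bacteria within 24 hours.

Analysis will be stratified by aggregate size at dosing, since both microscopic and visible aggregates occur in joints and a single dosing time could hide differences in efficacy. Starting from 10^5 CFU/ml (37°C, 200 rpm), the first stratum receives drug when most cells lie in 5–30 µm aggregates, near hour 6. The second receives it when clumps become visible, near hour 9. Published timings are inconsistent, so the operator must verify them microscopically for each isolate and fluid lot in these plates. We will call a drug superior overall only if it leads in both strata.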